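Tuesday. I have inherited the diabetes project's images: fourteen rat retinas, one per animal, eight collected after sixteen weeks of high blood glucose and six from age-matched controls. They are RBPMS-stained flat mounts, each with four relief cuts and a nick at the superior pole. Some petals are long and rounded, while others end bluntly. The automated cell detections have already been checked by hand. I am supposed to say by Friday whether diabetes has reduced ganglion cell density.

My first instinct is to divide each count by its mount's area, but that would compare different parts of the retina. Blunt petals probably lack their tips, where density is only about 500 cells/mm², against 1,500–3,000 farther in. If diabetic tissue tore more readily, its average would be pushed up and could conceal real loss.

For true mean density D, losing an area fraction f of density d leaves (D − f × d) / (1 − f). Losing a tenth at a third of the mean would add about 7% to density and take about 3% off the count. So I cannot fall back on totals, however good the detections are. I need the same piece of anatomy from all fourteen.

I will first put the images on one scale, find each optic disc and trace the tissue, omitting the cuts. Each pixel then gets a distance from the disc and an angle from the nick.

The cuts fall in different places and would waste overlap, so I will close them. That means binning pixels into thin rings, sorting by angle, dropping the blanks inside cuts and writing each ring as a centered row. Cells travel with their pixels. Holes and folds stay put, flagged as missing.

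Next comes the essential part. I will register all fourteen masks on the disc and intersect them. Cells inside that intersection, divided by its area, give me one number per rat for the group comparison.

As a check, I will subtract each mount's area from the union's area and see whether the diabetic group is missing more. I must examine the edges before blaming dissection, since those eyes might be smaller or more shrunken. I will also subtract the average control map from every retina to look for repeated local deficits.

On Friday I will show both kinds of density. A gap that narrows after matching would suggest unequal coverage. I can claim nothing about the periphery I excluded.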